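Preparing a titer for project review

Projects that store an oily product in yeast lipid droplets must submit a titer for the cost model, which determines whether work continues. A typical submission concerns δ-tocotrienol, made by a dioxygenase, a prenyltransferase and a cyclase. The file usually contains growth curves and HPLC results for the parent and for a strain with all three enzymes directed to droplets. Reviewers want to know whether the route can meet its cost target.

Do not cost the route from the fully anchored strain alone. Its enzymes may be competing for droplet surface, which can forfeit half or more of the attainable titer and end a viable project.

1. Order the enzymes by how strongly their substrates favor oil, because those have most to gain. If unsure, use ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), allowing for ionization at cytosolic pH. The most negative ranks first, here probably the cyclase.

2. Anchor only that enzyme, once facing inward and once outward, since direction can alter substrate access. Remove one arm from a droplet protein's hairpin and fuse at a tolerated end. Leave the hinge's proline and positive residues intact, as targeting fails without the hinge.

3. Separately anchor the first enzyme facing the cytosol, expecting a modest gain at best. Facing it inward can stop production because its substrate is water-soluble. Defer the middle enzyme, whose anchoring may lower titer.

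4. Grow these three strains with the parent. One anchor per strain separates each fusion's effect from crowding. If oriented anchors are unavailable, test every enzyme singly with the anchor you have.

5. Verify location under the microscope, then blot gentle lysates exposed to proteinase K. Digestion indicates outward cargo and protection suggests inward cargo. This prevents a mistargeted construct from being scored as a poor design.

6. Combine only successful fusions, and measure them alongside the best single fusion and the parent. Laboratories differ on whether combining reduces yield, and there are too few cases to predict it. Check for competition by blotting each protein alone and combined, and by seeing whether droplet expansion with oleic acid recovers titer.

7. Submit the highest reproducible titer with its anchor arrangement. Use measured values only, because gains depend heavily on pathway and host. This reasoning does not cover water-soluble products.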